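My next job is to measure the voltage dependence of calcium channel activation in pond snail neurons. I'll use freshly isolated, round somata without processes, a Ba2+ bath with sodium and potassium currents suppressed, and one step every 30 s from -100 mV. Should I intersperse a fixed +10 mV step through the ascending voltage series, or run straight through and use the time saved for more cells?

Space clamp is the first worry with neurons, but compact somata without processes largely dispose of it.

What bothers me is that the setting rises in lockstep with the number of times the sample has been stimulated. If stimulation leaves a lasting deficit, the two effects can't be separated. Replication doesn't help, because every sample taken through the same order carries the same bias.

For me, that would mean undersized currents at positive voltages, and probably an activation midpoint that is too negative, with reassuringly small error bars. Ba2+ currents that fall with repeated pulses have been reported in snail neurons, though I don't know that mine will. The recurring fixed step would reveal it, so I'll take that option.

If those reference peaks fall, I have a lead from Trichoplax CaV2 in mammalian cells. Its Ba2+ current keeps dropping even with 60 s rests at -100 mV, yet 50 ms at -200 mV directly before each test step stops the drop. Hyperpolarization can help in snail neurons too, but with no known mechanism, I can't assume that these settings will work in mine.

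I'll therefore repeat +10 mV steps with and without that prepulse, in Ba2+ alone and in Ca2+, watching the leak for a failing seal. I'll also double the interval to test for ordinary accumulated inactivation. If this is the same behaviour, the prepulse should level the Ba2+ peaks and leave Ca2+ currents alone. Decay in both ions, or despite the prepulse, probably has another cause. If the check succeeds, the prepulse goes into every sweep.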